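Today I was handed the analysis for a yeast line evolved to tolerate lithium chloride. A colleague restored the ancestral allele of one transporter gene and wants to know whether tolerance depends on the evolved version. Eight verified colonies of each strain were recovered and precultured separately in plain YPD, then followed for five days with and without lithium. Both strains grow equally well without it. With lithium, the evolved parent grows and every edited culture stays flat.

A hasty verdict would get the allele's role wrong if the cells entering the assay were no longer the genotype we built. That can happen when a starter contains the test compound under conditions mild enough for everything to grow. New mutants that recover the trait gain ground there, survive the wash, and make a needed allele seem dispensable. Had these starters contained a low dose of lithium, I would be thinking about replacing that medium.

But recovery and preculture were both in plain YPD, and the tolerant parent has no growth advantage there. These cells first met lithium in the assay, so nothing beforehand favored regaining tolerance. I have no reason to change the medium or request another run.

I will do the usual analysis, subtracting blanks, plotting each culture, and comparing the strains. Growth in the lithium-free wells shows that the edited cells were alive, and the parent shows that the lithium medium allows tolerant cells to grow. I will report that the evolved allele is needed at this concentration in this background.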